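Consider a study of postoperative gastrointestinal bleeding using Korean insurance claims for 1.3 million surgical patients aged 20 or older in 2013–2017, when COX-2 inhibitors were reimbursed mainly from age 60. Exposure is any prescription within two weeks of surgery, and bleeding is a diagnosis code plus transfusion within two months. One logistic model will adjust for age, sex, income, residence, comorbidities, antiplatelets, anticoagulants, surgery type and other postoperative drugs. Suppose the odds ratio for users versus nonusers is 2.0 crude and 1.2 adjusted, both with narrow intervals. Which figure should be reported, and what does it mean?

Let's ask what each step does besides its intended job. Reimbursement pays for the drug, but it also sorts older patients, who bleed more, into the user group. That inflates the crude 2.0. Our model already includes age, though, so pooling misleads us only if age is badly modelled or users lack comparable nonusers. With 1.3 million patients and a rule that applies only mainly from 60, we should have ample overlap. An age spline and a split at 60 would check this, and we'd expect any remaining age bias to be much smaller than that already removed.

The prescription window defines exposure, but it also overlaps follow-up. An early bleed may discourage prescribing and be counted among nonusers, pulling the estimate down. That matters if many bleeds precede prescriptions, although postoperative analgesics usually start promptly. Starting follow-up at day 14 would test it.

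So we report the adjusted 1.2 with its interval, showing 2.0 only as the crude comparison. Users have about 20% higher odds of transfused gastrointestinal bleeding than nonusers with similar measured characteristics, and most of the crude excess reflects who gets treated. This is a modest association, drawn mainly from older patients, and its narrow interval doesn't establish causation.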